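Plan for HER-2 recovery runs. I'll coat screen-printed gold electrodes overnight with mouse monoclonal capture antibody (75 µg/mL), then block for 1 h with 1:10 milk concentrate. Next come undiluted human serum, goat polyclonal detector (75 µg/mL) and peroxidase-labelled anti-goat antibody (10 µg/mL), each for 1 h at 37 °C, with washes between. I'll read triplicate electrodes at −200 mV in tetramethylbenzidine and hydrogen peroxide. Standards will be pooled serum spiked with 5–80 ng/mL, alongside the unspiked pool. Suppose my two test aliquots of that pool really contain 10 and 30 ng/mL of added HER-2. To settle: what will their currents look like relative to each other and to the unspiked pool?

If these runs misled you despite a respectable standard curve, I would look first for something shared by every electrode. Undiluted serum brings tens of milligrams of protein per millilitre, and some could stick and retain your detection antibodies. The anti-goat conjugate could also recognise bovine IgG from the milk, or the mouse capture antibody if it isn't cross-adsorbed. Either route would add current unrelated to HER-2.

However, your surface is already coated and blocked, you wash between steps, and the standards, test aliquots and unspiked sample all use the same pool. That background should be a common offset, which your unspiked electrodes measure. To hide 10 ng/mL, it would have to nearly saturate the readout or vary between electrodes by as much as the specific signal. Neither is likely for a working sandwich assay at this concentration, and both would show up as flat or scattered low standards.

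What your controls can't reveal is how much of that baseline is native HER-2. Normal serum contains roughly 5–15 ng/mL of the shed extracellular domain, so treating the pool as a true zero would understate total concentrations. It won't distort recovery of added HER-2, because the same amount is present in every standard and test aliquot.

You should see the smallest cathodic current from the unspiked pool, a larger one from the 10 ng/mL aliquot, and the largest from the 30 ng/mL aliquot, meaning progressively more negative readings as more oxidised tetramethylbenzidine is reduced. The unspiked current will be above zero in magnitude, so the raw currents won't be in a 1:3 ratio. After subtracting it, the 30 ng/mL response should be up to about three times the 10 ng/mL response, and somewhat less if the curve bends. Both should read back near their added concentrations.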